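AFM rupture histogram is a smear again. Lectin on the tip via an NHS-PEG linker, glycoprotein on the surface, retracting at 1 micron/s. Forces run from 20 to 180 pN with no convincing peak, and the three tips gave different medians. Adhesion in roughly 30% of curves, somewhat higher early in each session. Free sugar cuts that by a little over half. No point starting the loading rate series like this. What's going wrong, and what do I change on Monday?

You're most likely mixing multiple lectin bonds with nonspecific adhesion. Sugar leaves nearly half your events, and 30% adhesion is high for single bonds, especially with a multivalent lectin and several glycans per protein. The early excess suggests loose protein or tip wear too.

On Monday, dilute the glycoprotein five- to tenfold, attach it covalently on a PEG-passivated surface, quench, and rinse both surface and tip thoroughly. Use about 100 pN contact force and minimal dwell, aiming for 10% adhesion or less. Calibrate every cantilever, since spring constant errors shift medians.

Before that, reanalyse your existing curves. Keep only single ruptures with a polymer stretch at a length plausible for PEG plus protein, and filter the sugar controls identically. If a peak emerges and disappears with sugar, you have a usable signal. Adhesion right at contact points to poor passivation, while stepped ruptures or unusually stiff stretches suggest multiple tethers and call for less lectin on the tip. A PEG-only tip will show you the background.

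If the smear survives, try a single defined sugar on a PEG linker, which removes glycan heterogeneity and glycoprotein unfolding. Start the loading rate series once three tips agree and saturating sugar removes most accepted events.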